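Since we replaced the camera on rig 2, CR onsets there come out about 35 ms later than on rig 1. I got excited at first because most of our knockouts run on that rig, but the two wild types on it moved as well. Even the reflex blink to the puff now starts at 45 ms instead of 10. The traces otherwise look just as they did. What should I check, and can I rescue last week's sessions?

This is almost certainly a timing offset in the new camera setup, since the reflex and the CRs moved by the same 35 ms. Last week's sessions should be recoverable.

1. Check how time zero is assigned. If recording starts earlier than your script assumes, or buffering delivers stale frames, everything appears late. At 200 frames per second, seven frames would do it. Correct the pre-stimulus frame count and flush the buffer between trials.
2. Check whether frames are stamped at exposure or on arrival at the computer. Arrival times include transfer delay, so use hardware timestamps.
3. Confirm that the actual frame rate matches the script. A mismatch is less likely, because its error would grow through the trial.

The quickest test is to film an LED driven by the cue and puff triggers for about 50 trials, before changing any settings. If both flashes consistently appear 35 ms late, subtract the measured offset from last week's timestamps and rescore, since CR percentages also depend on the scoring windows. Reflex onsets should return to about 10 ms.

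If the lag varies between sessions, align each using its median reflex onset on trials without a CR. If it varies between trials, leave those sessions out of fine timing comparisons. A trigger-driven infrared LED kept in frame will catch any recurrence.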